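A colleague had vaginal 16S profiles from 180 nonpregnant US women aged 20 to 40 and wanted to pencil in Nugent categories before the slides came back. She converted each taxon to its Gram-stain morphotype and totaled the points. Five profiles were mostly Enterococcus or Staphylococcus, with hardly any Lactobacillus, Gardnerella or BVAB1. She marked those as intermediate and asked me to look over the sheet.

Change those five predictions to 0–3. Her addition is correct, since missing lactobacilli earn four points and cocci earn none, but smears from Enterococcus- and Staphylococcus-dominated communities most often score low. A small Lactobacillus read fraction does not reliably raise the score, so predictions should follow paired smear and sequencing observations for each community subtype. These subtypes are rare, the evidence is limited, and individual slides can score higher. She should have the slides read blind and compare them by subtype, without taking a low score as proof of Lactobacillus dominance.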